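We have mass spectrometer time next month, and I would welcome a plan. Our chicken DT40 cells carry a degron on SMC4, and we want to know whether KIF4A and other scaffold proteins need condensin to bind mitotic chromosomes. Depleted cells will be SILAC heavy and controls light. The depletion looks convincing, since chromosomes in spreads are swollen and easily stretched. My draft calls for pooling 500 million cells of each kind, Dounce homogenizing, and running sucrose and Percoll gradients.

Those swollen, easily stretched chromosomes may not withstand your homogenizer and gradients. If you pool cells first, be prepared to lose about half of the depleted chromosomes relative to controls, so that even histones appear reduced. Dividing by H4 afterward may leave the data uninterpretable. One possible reason is that co-purifying proteins do not follow chromosome yield, so the correction makes them appear enriched.

The essential change is to purify each population on its own and combine them by DNA mass.

1. Set the depletion time so that about 80% of cells are still mitotic at harvest. Accept some remaining SMC4 if necessary, since a lower index brings in nuclei.
2. Run heavy and light isolations separately with identical buffers, strokes and spins. Pool about three per condition to smooth out handling differences, and grow roughly twice as many cells for depletion.
3. Determine each pool's DNA concentration, c, with PicoGreen. Stay within the linear range, and do this before adding SDS sample buffer.
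4. Choose a mass m no greater than the smaller pool contains. Combine a volume m/c from each pool, and treat the mixture as one sample thereafter.
5. Calculate R as heavy/light, since your depleted cells are heavy. Confirm that every core histone is near one, and only then report log2(R_protein/R_H4). The other condensin subunits should drop selectively.

If the histones are still unbalanced, repeat the DNA assay and consider a real histone change before relying on H4. Compare DNA yield per mitotic cell and micrococcal nuclease ladders, because a lower yield with normal spacing points to poor recovery. That check is worthwhile anyway, as fragility has been inferred in just one cell line.

Your samples will no longer share isolation errors, so require small effects to recur in independent pools. Finally, image KIF4A in intact cells, since the proteomics describes only chromosomes that survived.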